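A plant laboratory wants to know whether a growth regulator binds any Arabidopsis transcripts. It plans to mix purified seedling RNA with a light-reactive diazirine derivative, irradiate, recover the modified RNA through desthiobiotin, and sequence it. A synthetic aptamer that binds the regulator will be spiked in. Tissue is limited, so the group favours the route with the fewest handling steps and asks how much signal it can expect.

Start with what puts a transcript on the beads. Ligand recognition crosslinks a fraction s of a true target, while incidental contacts crosslink a fraction b of any RNA. With handling yield y, target recovery is y(s + b) and background recovery is yb. Their ratio is 1 + s/b.

Yield cancels, provided enough RNA remains for a library. Background does not. Desthiobiotin or its linker seems to bind RNA weakly, so its presence during irradiation raises b and pushes the ratio toward one. Free ligand still suppresses s, which explains how a probe can pass competition yet reveal nothing by sequencing.

It follows that the laboratory should irradiate with a compact diazirine-alkyne probe, precipitate, and then attach desthiobiotin azide by copper-catalysed click chemistry. Losing around half the material is an acceptable price. Triplicates should be tested against a matched diazirine-alkyne without the regulator.

The supporting evidence is from one bacterial system. To check it in plants, titrate 10–100 µM probe and choose the best RT-qPCR recovery ratio of aptamer to two unrelated transcripts.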